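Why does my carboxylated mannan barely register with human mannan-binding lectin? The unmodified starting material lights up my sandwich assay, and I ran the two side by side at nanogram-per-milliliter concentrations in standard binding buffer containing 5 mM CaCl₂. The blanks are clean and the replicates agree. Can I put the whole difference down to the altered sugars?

Not yet. Standard 5 mM calcium can shortchange carboxylated mannan even when calcium outnumbers its carboxylates thousands of times over. Going to 30 mM or above can win back some, though not all, of the signal.

Run dilution curves of both polymers at 5, 30 and 100 mM calcium, including in the washes and detection step. Divide the carboxylated concentration by the native concentration giving an equal, unsaturated signal above blank. Judge the loss where this ratio levels off, and report all levels. Evidence is limited, so measure the recovery instead of assuming a factor.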